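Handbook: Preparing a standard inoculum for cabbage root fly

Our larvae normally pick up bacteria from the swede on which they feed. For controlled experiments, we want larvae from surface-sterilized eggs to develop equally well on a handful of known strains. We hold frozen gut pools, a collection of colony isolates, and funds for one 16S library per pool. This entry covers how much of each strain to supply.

1. **Survey DNA.** Extract total DNA from replicate pools with a bead-beating soil kit and amplify V3–V4. This choice matters most. RNA seems attractive because DNA includes dead bacteria, but we dispense cells, and rRNA per cell depends on taxon and growth state. RNA can exaggerate the top genus or rank a different one first. Copying those ratios can make helpful strains worse for larvae than no bacteria.

2. **Calculate shares.** Match the dominant genera to colony isolates, then divide each one's mean relative abundance by the sum for all those chosen. Omitting genera raises the leader's share, so add members if it lands far above its surveyed range.

3. **Set the dose from plate counts of colony swede.** This keeps exposure realistic. A starting point borrowed from onion maggot rearing is 1 mL at 10^7 colony-forming units (CFU) per mL for 100 sterilized eggs.

4. **Grow each strain alone, then mix.** Bring all strains to equal viable density in nutrient-free buffer, so that volume shares become cell shares. Each volume is the strain's share multiplied by the total volume.

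5. **Run natural-community and germ-free controls.** Compare survival and weight, counting each dish as one replicate because its larvae share conditions. Survival below the germ-free level signals harm, which missing benefits cannot explain. Do not rely on hatching, which can be normal with a harmful mixture.

6. **Culture survivors' guts.** Inoculated ratios can persist without correction by the host. If larvae do poorly, try lowering the dominant strain before swapping isolates.

Treat the recipe as provisional until it passes step 5. Evidence for this default is narrow, other laboratories report mixed results, and DNA has its own copy-number and dead-cell biases. When funds allow, sequence both templates from the same pools and compare leading and rare taxa at equal read depth.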